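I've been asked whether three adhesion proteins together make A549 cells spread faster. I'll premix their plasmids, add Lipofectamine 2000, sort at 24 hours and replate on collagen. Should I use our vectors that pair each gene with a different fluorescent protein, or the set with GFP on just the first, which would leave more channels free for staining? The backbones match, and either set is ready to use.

The second option lets one visible component speak for two invisible ones. Whenever a treatment is presumed complete in every marked cell, those that partly escaped get averaged in and shrink the effect. I remember this from mouse interneurons: with one Cre line used to delete a receptor gene, many labelled cells keep their receptor currents, for unknown reasons, and pooling them weakens the phenotype.

My escapers would be green cells missing an adhesion protein. If faster spreading needs all three, they will behave like controls, and I could dismiss a real effect as marginal.

Mixing the DNA won't protect me. Lipofection delivers thousands of copies per cell, yet under these conditions only about half of expressing cells detectably express all three plasmids. Nobody knows why, and more DNA adds toxicity without improving that share.

So I'll take the three-colour set. I need single-plasmid transfections for compensation, plus three controls that each omit one plasmid, to set the missing colour's threshold. I'll collect live singlets above all three thresholds and rerun a sample for purity before replating.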